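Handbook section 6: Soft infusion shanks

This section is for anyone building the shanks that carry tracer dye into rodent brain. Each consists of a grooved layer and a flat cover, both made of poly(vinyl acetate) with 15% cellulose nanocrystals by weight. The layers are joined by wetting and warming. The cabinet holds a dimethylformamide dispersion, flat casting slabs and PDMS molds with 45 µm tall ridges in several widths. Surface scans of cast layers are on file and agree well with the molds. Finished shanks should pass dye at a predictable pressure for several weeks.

Step 3 matters most. A layer peeled straight after drying scans beautifully, but expect only a quarter to half of its depth to survive soaking and bonding.

1. Choose ridges about 50 µm wide. The wet composite has a modulus of only around 5 MPa, so 100 µm roofs can adhere to the floor in tissue, even in pressed parts. Implant evidence is limited, so recheck flow whenever you change depth or cover thickness.
2. Cast the dispersion and dry it under vacuum at 60 °C for one week. Casting forms the groove, whereas embossing a flat sheet barely marks it.
3. Leave the film on its mold and heat-press both between PTFE sheets at 90 °C for one hour. This helps the groove survive sealing, possibly by densifying the film. There is no established pressure, so find the lowest that keeps test pieces open after bonding. A somewhat shallower groove is normal.
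4. Cool and demold. If the film is brittle, release it with water droplets to avoid cracks, then redry it under vacuum at 60 °C for 30 minutes.
5. Press the cover on its flat slab in the same way, because the roof also needs strength.
6. Soak both layers overnight in deionized water at 20 °C to soften them. Align them and bond at 50 °C for 15 minutes.
7. Section a bonded spare and measure height h and width w, because earlier scans miss any loss during sealing. Estimate pressure as ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)] for viscosity μ, length L and flow rate Q, with h below w. Halving the height multiplies resistance several times over. Treat the answer as rough for distorted channels.
8. Push air through every shank underwater. Accept it only if bubbles emerge solely at the outlets, since no bubbles indicates blockage and stray bubbles indicate leaks.

Recheck these settings for any other formulation or bonding method.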